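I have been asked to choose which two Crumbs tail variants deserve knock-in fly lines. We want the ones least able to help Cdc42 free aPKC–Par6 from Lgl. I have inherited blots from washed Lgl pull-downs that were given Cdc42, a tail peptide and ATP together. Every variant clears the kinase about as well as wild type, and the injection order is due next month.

Normally I would rank these lanes, but isolated complexes behave as mostly nucleotide-free. ATP alone strips roughly 80% within minutes, bypassing the slow ADP departure that the regulators appear to accelerate. I need to restore that stall before choosing flies. I'll preincubate beads with 10 µM ADP and 10 mM MgCl2, add regulators and then immediately 100 µM ATP at 16 °C, and compare initial release rates with ATP alone over 15 minutes. Ranking variants this way is untested, so I'll first confirm that loading suppresses release and wild-type regulators restore it.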